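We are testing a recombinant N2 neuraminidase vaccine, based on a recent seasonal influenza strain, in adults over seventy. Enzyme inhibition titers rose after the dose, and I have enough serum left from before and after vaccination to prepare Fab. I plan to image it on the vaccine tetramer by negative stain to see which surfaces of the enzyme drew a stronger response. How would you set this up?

Add N2 tetramers from your donors' earlier years, such as 1957 and 1968. Your vaccine may recall antibodies through multivalent binding, yet their lone Fabs may detach from it during purification and remain visible only on an older N2. Complex each time point with each tetramer separately. Compare before with after on the same tetramer, so existing immunity is not mistaken for boosting, and pool the sites that gain anywhere. The approach rests on scant hemagglutinin evidence, so confirm added sites by competition assays using both sera.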